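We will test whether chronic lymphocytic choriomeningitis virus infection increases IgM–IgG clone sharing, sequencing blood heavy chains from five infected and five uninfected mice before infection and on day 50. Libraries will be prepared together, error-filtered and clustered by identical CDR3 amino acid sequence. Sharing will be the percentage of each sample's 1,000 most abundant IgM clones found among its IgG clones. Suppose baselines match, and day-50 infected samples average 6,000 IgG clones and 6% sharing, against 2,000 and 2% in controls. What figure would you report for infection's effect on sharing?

The IgM denominator is fixed at 1,000, but the IgG pool being searched is not, and a larger pool offers more chances of a match. That would matter little if the pools were similar. Here the infected pool is three times larger, and with matches this sparse, that alone could roughly triple sharing. Infected mice have 60 matches among 6,000 IgG clones and controls have 20 among 2,000, which is 1% in both. Subsampling every mouse to the same IgG clone count should therefore erase the gap, leaving about 2% in each group at 2,000 clones. I would report threefold more IgG clones detected, but a size-adjusted sharing ratio of about 1.0, with no evidence of increased sharing.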